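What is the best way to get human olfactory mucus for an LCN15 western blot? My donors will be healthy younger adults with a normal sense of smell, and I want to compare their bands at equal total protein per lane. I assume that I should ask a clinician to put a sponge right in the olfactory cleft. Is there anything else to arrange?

Arrange a head-down lavage instead. For donors like yours, it gives roughly tenfold more LCN15 per microgram of protein. Sponge fluid is protein-rich and precisely sourced, but usually shows no band at loadings where lavage generally does.

With the donor kneeling, face down and forehead on the floor, leave 1 mL of 37 °C saline in one nostril for 1 minute. Collect on standing, freeze in liquid nitrogen and store at −80 °C. Other populations or gland proteins need both methods tried first. For your blot, load 1.82 µg of lavage protein per lane.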